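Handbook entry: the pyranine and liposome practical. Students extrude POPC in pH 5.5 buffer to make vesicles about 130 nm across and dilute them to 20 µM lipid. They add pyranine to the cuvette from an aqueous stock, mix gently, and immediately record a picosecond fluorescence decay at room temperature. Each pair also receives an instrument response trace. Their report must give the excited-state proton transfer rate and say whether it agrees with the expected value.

Expect the bulk-water rate, about 9 ns⁻¹. Transfer can be roughly half as fast when pyranine is trapped in small POPC vesicles and external dye is removed, probably because the trapped dye interacts with concentrated inner-leaflet lipid. Here the dye was added after the vesicles closed. It does not cross intact bilayers appreciably during the practical, and the lipid outside is very dilute, so the usual analysis applies.

1. Excite near 400 nm and collect at 440–470 nm, because this follows the protonated form.
2. Fit the initial decay from a starting rate of 9 ns⁻¹ and let it float. Include the instrument response, because transfer takes only about 110 ps.
3. Examine the tail separately, because recombination regenerates protonated dye and would bias a single exponential toward slower rates. Multiply the intensity by exp(t/τ), with τ ≈ 5.5 ns, to remove ordinary excited-state decay.
4. Compare the rate with that of dye in the same buffer alone, because buffer can affect the kinetics. Agreement is the correct outcome, and no encapsulation baseline is needed.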